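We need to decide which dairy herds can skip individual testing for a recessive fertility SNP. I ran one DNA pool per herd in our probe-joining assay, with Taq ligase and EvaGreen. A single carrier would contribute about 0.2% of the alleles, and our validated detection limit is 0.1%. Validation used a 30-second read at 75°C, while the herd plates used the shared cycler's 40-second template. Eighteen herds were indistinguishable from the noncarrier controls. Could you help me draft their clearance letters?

Your herd plates were read for ten seconds longer than your validation plates. False ligation seems to continue during that hold, despite its exceeding the probe Tms, so your limit could now be near 0.3%, enough to hide a carrier. That figure is uncertain, so delay the letters and measure it with standards and about 25 noncarriers. Retest the eighteen pools using the shortest dependable read, with one lower-Tm probe per strand. Clear herds only once a 0.2% mixture consistently crosses more than three standard deviations before the noncarrier mean.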